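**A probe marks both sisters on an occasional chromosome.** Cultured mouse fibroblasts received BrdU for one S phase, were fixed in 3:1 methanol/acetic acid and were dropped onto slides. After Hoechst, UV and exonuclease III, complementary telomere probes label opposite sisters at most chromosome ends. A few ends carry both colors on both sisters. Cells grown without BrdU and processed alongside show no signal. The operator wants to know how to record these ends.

**Interpretation:** Record them as telomeric sister chromatid exchanges under your usual criteria.

**Reasoning:** Misplaced signal can be a preparation artifact when tissue is squashed in 45% acetic acid. The acid probably introduces breaks that let exonuclease III remove either strand, so probes bind whether or not BrdU was incorporated. That problem reveals itself as signal in unlabeled material, and the remedy for such squashes is 13% acetic acid/4% formaldehyde.

Here the unlabeled cells went through the same treatment and stayed blank, which shows that hybridization depends on BrdU. These are also methanol/acetic acid spreads of cultured cells, and the experience with squashes does not show them to be unsuitable. Keep the present fixation.

**Action:**

1. Choose well-spread metaphases with clearly separated sisters.
2. Exclude ends that overlap another chromosome.
3. Inspect each channel separately, and count an exchange where both probes are split between the sisters.
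4. Report exchanges per scorable end for each independent culture.
5. Continue to include an unlabeled slide in every run.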